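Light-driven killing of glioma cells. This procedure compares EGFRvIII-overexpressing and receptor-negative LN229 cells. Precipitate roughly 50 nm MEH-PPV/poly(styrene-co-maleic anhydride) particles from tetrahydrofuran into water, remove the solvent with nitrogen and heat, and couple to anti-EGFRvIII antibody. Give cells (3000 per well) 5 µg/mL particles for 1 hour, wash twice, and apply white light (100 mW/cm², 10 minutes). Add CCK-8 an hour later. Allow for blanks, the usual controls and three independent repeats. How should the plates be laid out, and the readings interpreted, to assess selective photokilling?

I first ask what CCK-8 reports: cellular reducing activity turns WST-8 into a formazan read at 450 nm. MEH-PPV absorbs there too, so retained particles could mask killing in the cells that bind most. But even the whole 5 µg/mL dose would contribute only roughly 0.1 absorbance units, and two washes should leave a small fraction of that. Reading just before adding reagent would let me subtract it. Particle-driven photoreduction of WST-8 is also unlikely, since the reagent goes in after illumination and can develop in the dark.

What would I see without any particle photokilling? The lamp delivers 60 J/cm², which could lower the signal through warming or photosensitisation by the medium. That would have to be substantial to obscure the comparison, and light-only wells for each line measure it directly.

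I also wonder whether a drop at one hour means death. It could partly be reversible metabolic injury, while delayed death would be missed. That affects the apparent size of the killing more than the comparison between lines, and a parallel live/dead stain at 24 hours would settle it.

I would run the procedure as written, using matched illuminated and foil-wrapped plates so that scattered light cannot reach the dark controls. Each would carry both lines with no particles, targeted particles and isotype-coupled or unconjugated particles, plus cell-free blanks. I'd fill the outer wells with buffer, intersperse conditions within the evenly lit area and wash all wells identically. After blank subtraction, I'd express each reading relative to the same line's untreated dark wells, then divide the particle light-to-dark ratio by the no-particle light-to-dark ratio. Selective photokilling is supported if this value falls clearly further in EGFRvIII cells than in negative cells, with little dark toxicity and no comparable difference from control particles. Equal falls would indicate nonspecific phototoxicity.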